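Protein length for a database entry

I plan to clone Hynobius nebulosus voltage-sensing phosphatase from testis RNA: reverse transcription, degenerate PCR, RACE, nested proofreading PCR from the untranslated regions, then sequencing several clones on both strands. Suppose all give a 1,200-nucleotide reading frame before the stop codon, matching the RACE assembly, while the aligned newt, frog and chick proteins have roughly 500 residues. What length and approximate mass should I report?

A reading frame of 1,200 nucleotides, excluding the stop codon, encodes 1,200 / 3 = 400 residues. At roughly 110 Da per residue, that is about 44 kDa. The question is whether being about 100 residues shorter than the related proteins signals a cloning error.

An incomplete cDNA or a polymerase-induced stop could shorten the apparent protein. However, amplification from the untranslated regions spans the whole coding sequence, and several proofread clones, sequenced on both strands, agree with the separately amplified RACE products. The same error would have to recur in all of them, which is unlikely. The alignment will also show where the missing residues lie and whether the start matches that of the relatives.

The transcript could instead be a testis splice variant, with a longer form made elsewhere. Nothing here points to a second form, and its existence would not change the length encoded by this one. Orthologues can differ through real deletions or earlier stop codons, so their lengths do not override a consistent sequence.

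The entry should report a predicted protein of 400 amino acids and approximately 44 kDa, deduced from testis cDNA. The rough mass should be replaced by the value calculated from the actual translation, and a note can identify the region missing relative to the newt, frog and chick proteins.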